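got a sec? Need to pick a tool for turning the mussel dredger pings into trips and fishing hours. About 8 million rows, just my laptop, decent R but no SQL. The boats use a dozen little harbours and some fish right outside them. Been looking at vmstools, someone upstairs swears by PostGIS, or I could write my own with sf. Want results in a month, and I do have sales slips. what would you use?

I'd write your own with sf and data.table. Eight million rows should fit on a laptop, and your hard part, separating harbour time from fishing just outside, needs custom rules in any tool.

1. In week one, remove duplicates and impossible speeds, project to metres, and draw tight polygons around each harbour by hand. Standard buffers of a kilometre or more would swallow real fishing.
2. Next, sort by boat and time and define trips from polygon exits and returns. Flag gaps over about twice the usual ping interval so they don't become fishing hours. Units can fall silent in harbour, merging trips, so also split where a boat vanishes inbound and reappears outbound with time for a stop after steaming in and out. Time those trip ends from distance to the dock divided by steaming speed.
3. Match trips to sales slips by boat and date, allowing a day or two of lag. Slips without trips reveal missed outings or merged trips, so use them to tune the splits for each harbour. Trips without slips may be seed relaying or pooled sales.
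4. Pick dredging speeds from each boat's speed histogram, starting around 1.5 to 4 knots, and sum the intervals. Check some tracks with a skipper, since slow harbour approaches look like dredging.

Get one boat working before running the rest, and save the last week for checking. If pings are an hour or more apart, short trips can vanish, so count those from the slips and treat hours as rough. Even half-hourly pings time trips under three hours or so poorly.

I'd choose vmstools if you need ICES-format outputs or already have TACSAT and EFLALO data. PostGIS is worth learning if this becomes a shared, growing database.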